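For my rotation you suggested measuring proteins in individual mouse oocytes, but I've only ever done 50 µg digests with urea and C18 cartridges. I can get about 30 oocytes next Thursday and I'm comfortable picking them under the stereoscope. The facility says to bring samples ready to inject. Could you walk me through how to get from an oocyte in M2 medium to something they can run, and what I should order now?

Use a one-tube digest without urea or cartridges. Order MS-grade trypsin/Lys-C, water and formic acid, plus TEAB, dodecyl maltoside (DDM), DTT, polyvinyl alcohol (PVA) and low-bind PCR tubes.

1. Remove any cumulus with hyaluronidase, then wash through five drops of PBS with 0.01% PVA, changing capillaries, because M2 is rich in albumin. Rinse briefly in plain PBS.
2. Transfer each oocyte in under 0.5 µL into 4 µL of 0.1% DDM in 100 mM TEAB, watching it leave the capillary. Make three final-wash blanks.
3. Heat at 80 °C for 15 minutes, then cool.
4. Add 10 ng enzyme in 1 µL and incubate overnight at 37 °C with a heated lid. Including fresh DTT (1 mM final) may recover cysteine peptides. Results vary between labs, so compare a few oocytes with and without it.
5. Add 1 µL of 5% formic acid and freeze.

Confirm beforehand that the facility accepts DDM and which vessels fit their autosampler, and ideally digest in those. Acid slows cysteine reoxidation, so skip alkylation and have them search without fixed carbamidomethylation.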